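A hydroponic grower naturally assumes that whatever manganese leaves the nutrient solution has entered the crop. In aerated tanks, much of it has not, possibly because it precipitates or is oxidised by microbes. Only tissue analysis gives the uptake. In general, the disappearance of a reagent overstates any one destination when others are open to it.

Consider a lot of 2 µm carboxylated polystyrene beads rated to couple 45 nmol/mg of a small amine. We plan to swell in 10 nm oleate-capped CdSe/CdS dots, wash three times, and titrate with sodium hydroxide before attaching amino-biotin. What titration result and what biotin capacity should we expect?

Hydroxide, like manganese, has more than one destination. Some neutralizes couplable carboxyls, and some apparently goes to oleate groups inaccessible to amines. The titration may therefore hold steady or rise, inviting a forecast of 45 nmol/mg or more.

The analogy warns that this forecast is high, but the size of the error has to be learned from the beads. The dots accumulate on the outside, where they probably block carboxyls. After swelling, expect about a third of the original capacity, or 15 nmol/mg.

That estimate rests on limited evidence, so measure the loaded beads directly. Activate 5 mg with EDC/sulfo-NHS, react overnight at pH 8 with the cleavable amine N-APPA, and wash. Release the label with 4 mM TCEP for 45 minutes, pellet and rinse the beads, and read the pooled supernatants at 343 nm (ε = 8,000 M⁻¹cm⁻¹).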